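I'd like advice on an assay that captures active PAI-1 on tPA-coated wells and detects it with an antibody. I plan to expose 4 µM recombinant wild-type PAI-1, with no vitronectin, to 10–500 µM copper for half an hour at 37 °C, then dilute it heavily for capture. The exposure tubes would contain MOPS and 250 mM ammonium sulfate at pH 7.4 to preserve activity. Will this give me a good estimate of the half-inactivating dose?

Your series would probably never reach it. High ammonium sulfate suppresses copper inactivation of free PAI-1, pushing the midpoint beyond 1 mM at your salt level. Diluting for capture comes too late, because the copper exposure is over by then.

Make the exposure buffer 50 mM MOPS with 100 mM ammonium sulfate, including whatever salt arrives with the protein. Prepare zero and 5–1000 µM CuSO₄, and bring each solution back to pH 7.4 with NaOH. Keep your 4 µM protein, temperature and exact timing, then dilute all samples alike into the linear range of the plate.

Subtract blanks and express each value relative to the incubated copper-free tube, which will itself lose about a quarter of its activity. The midpoint can be near 150 µM, but take it from your own curve.

If your stock is stored in high salt, immediate recovery on dilution isn't established. Pilot 0, 20, 150 and 1000 µM copper at both salt levels, matching pH and protein. If neither responds, check for chelators. If the diluted protein responds, run the full series at 100 mM.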